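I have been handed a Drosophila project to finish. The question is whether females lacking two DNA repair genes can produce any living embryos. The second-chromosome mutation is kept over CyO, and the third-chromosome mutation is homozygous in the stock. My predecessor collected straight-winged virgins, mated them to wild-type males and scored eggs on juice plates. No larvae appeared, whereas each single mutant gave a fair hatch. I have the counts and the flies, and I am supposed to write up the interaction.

First I need to obtain the same double-mutant females by another route. I will use an unrelated balancer, preferably over the third-chromosome mutation instead, or genotype the offspring of unbalanced heterozygotes. More juice plates from the existing stock would only repeat one ancestry.

Straight wings tell me that these females lack CyO, but their parents carried it. In C. elegans, mus-81; him-6 homozygotes from nT1 stocks give no viable progeny, whereas those from hT2 stocks hatch roughly a sixth of their eggs. The cause is unknown, the direct evidence is limited, and I cannot assume that flies behave similarly. Still, my claim of zero survival rests on one stock.

I will score first-generation homozygous mothers from both routes side by side, calculate hatched eggs over eggs laid, and compare that with the product of the single-mutant fractions. If the routes disagree, I will report both and test them with a second allele and attempted propagation, genotyping the survivors. For now, my draft will name CyO and say that it may contribute.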